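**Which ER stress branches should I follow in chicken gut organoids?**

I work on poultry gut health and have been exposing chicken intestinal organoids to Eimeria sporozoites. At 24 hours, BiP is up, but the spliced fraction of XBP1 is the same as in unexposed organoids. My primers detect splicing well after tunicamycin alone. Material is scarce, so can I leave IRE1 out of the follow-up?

**Best answer**

Keep it in until you have measured its phosphorylation. IRE1 can signal to JNK without producing spliced XBP1, which also requires ligation by RTCB. Salmonella infection can lower RTCB in epithelial cells while IRE1 is phosphorylated and splicing stays flat. The evidence is narrow and labs disagree, so check whether this applies to Eimeria. BiP is not specific to IRE1, and your positive control never tested infected cells.

Take exposed and mock organoids at roughly 1, 4, 8 and 24 hours, protecting lysates with phosphatase inhibitors. Blot total IRE1 and the phosphosite corresponding to human Ser724, validating the antibodies in chicken cells by knockdown. At each time, compute (phospho/total in exposed) ÷ (phospho/total in mock). Track RTCB, splicing and phospho/total JNK too, and use independent IRE1 siRNAs to test any JNK response.

Call IRE1 active if phosphorylation reproducibly exceeds replicate noise, and record splicing separately. Adding tunicamycin to infected organoids can then test their ability to splice. If both readouts stay flat and controls work, report no detectable activation.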